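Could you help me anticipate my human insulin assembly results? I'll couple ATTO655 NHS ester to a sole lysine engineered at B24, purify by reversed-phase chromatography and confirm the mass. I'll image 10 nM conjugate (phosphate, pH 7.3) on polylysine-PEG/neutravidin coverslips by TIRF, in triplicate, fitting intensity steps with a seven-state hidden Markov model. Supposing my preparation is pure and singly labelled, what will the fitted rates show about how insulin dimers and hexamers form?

I'll start with what the label replaces. B24 is normally phenylalanine, which packs against the hormone's core, anchors the B-chain's terminal strand and contributes directly to the dimer interface. Substituting lysine removes that aromatic contact, and ATTO655 adds a bulky group just where two monomers must meet. Since hexamers are built from dimers, I expect both assemblies to be substantially impaired. Purity and correct mass cannot establish normal association.

Next I consider the solution. Native insulin's dimer dissociation constant is roughly 10 μM, so at 10 nM only about 0.2% of molecules would be in dimers. Rare encounters could still be watched at an anchored molecule, but this mutant should make them rarer or briefer, and the phosphate buffer supplies no zinc to stabilise hexamers.

Then I wonder what holds anything on the coverslip. Neutravidin captures biotin, and none is described on the insulin. Persistent spots would therefore mostly reflect adsorption to neutravidin or coating defects, perhaps helped by the dye. Repeated landings, blinking and bleaching could all produce steps that a seven-state model would readily label as oligomers.

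I therefore expect mostly single-label events, with fitted rates reflecting sticking, photophysics and a damaged interface, rather than native dimer or hexamer formation. I would keep PheB24, label the native LysB29, and verify the attachment site and assembly against unlabelled insulin. I would then add biotinylated insulin as an anchor, compare conditions with and without zinc, and measure bleaching and anchor-free background before interpreting rates.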